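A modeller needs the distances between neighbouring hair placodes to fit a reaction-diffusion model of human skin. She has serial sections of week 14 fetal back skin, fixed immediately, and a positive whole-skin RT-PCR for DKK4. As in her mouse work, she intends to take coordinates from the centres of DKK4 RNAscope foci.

Distances require foci, and foci require many transcripts per cell. A PCR band requires only a few per extract, so it cannot promise foci. Native human placodes, though expressing other WNT targets, leave DKK4 at background. It follows that she should expect no usable coordinates and map EDAR instead.

Since the evidence is thin, she should verify the blank. It could reflect scarce RNA or probe failure, and supplying the target separates these. If human explants stain after about 20 hours with WNT3A and RSPO2, DKK4 in her unstained, EDAR-positive placodes is below detection.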